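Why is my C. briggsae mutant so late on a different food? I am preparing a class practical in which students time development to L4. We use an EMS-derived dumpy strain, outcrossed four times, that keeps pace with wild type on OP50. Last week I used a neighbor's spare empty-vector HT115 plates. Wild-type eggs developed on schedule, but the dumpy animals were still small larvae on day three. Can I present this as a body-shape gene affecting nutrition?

Most people would first reconfirm the genotype and outcross twice more on OP50. Neither settles the question, because a second mutation 5 cM away survives six selected meioses with probability 0.95^6, or about 74%, and may be invisible on that food. In C. elegans, RB2355 carries just such an extra mutation in a copper importer. It barely matters on OP50 but severely slows growth on HT115 without RNAi. That is one stock in another species, so test yours directly.

Get an independent, comparably strong allele of your dumpy gene, and establish several homozygous outcrossed lines of the original. Time them all alongside wild type on OP50 and pure HT115, using three replicates of over 50 animals and allowing at least five days. Always start with bleached eggs, since as little as 1% OP50 can make an affected line look healthy.

If the independent allele grows normally, suspect your strain's background and keep only lines that match it. If both alleles lag and the wild-type gene rescues them, you can teach the diet effect as real.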